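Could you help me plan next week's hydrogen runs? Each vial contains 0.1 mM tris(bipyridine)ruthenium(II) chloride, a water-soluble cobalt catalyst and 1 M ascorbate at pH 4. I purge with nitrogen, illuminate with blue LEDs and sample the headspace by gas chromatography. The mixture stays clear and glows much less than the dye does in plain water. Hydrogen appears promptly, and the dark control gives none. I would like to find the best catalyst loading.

You can run an ordinary loading series in the solution you already have.

A clear, dim mixture would concern me if you were using a flexible cationic dye that becomes reactive only when packed into particles. Molar ascorbate can dissolve those dyes, and they then need an anion such as iodide to assemble. Your sensitiser, however, is tris(bipyridine)ruthenium(II), which has a long-lived excited state as a dissolved ion. Its weak glow is expected because ascorbate quenches that state by donating an electron, which starts the chemistry you want. There is no reason to add an aggregating salt.

Keep the dye, donor, pH, liquid volume and illumination fixed. Prepare about five catalyst concentrations in twofold steps around your present value, each in triplicate, and include a catalyst-free vial. Calibrate the chromatograph with known amounts of hydrogen, then take each initial rate from the early, linear part of the time course.

Choose the lowest loading at which the rate approaches its maximum. Follow that condition for longer to check that its total yield also meets your needs.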